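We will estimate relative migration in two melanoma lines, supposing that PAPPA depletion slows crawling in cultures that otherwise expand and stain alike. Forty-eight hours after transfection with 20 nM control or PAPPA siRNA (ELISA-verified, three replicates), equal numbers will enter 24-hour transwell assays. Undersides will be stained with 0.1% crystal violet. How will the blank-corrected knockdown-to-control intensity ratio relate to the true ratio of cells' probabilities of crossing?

Crystal violet stains cellular material, so once the upper surface is swabbed and the blank subtracted, intensity in the linear range is proportional to the number of cells underneath. That number depends on the cells loaded, their probability of crossing, and any growth or death during the 24 hours. Poorer growth or survival after knockdown could mimic slower crawling, but these cultures expand alike and are loaded equally, so those factors cancel, as does stain per cell.

The intensity ratio will therefore approximate the true ratio of crossing probabilities, within replicate error, and should fall below one. A value of 0.6 in either line would mean that depleted cells were about 40% less likely to cross within 24 hours.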